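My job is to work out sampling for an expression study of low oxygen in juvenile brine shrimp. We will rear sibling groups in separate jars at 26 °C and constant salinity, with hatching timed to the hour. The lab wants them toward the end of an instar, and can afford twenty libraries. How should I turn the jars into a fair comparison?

Hatching time tells me how long these animals have lived, but they are also moving through a cycle, and I will be catching them near its turning point. Whenever an internal cycle drives many genes, any difference in progress between groups gets credited to the treatment.

Low oxygen could plausibly slow progress toward the molt. Then I would list rising premolt genes as repressed and falling ones as induced, and call the lot an oxygen response. More jars would only make me more confident of it.

I know that closely timed Daphnia broods within one instar can separate into molt sub-stages, which can shape expression more than predator cue does and land unevenly across treatments. I don't know that brine shrimp do, so I need to measure phase.

I will make one library per jar, ten per treatment, with similar numbers of siblings. Pooling jars would erase the evidence for good. I will find the counterparts of kkv and nvd1, which are high in premolt Daphnia, and check in a short time course that they rise before molting here too. If so, I will overlay them on the expression clusters, compare within sub-stages containing replicates of both treatments, and model leftover variation with a score from the two markers. I will also analyze that score as an outcome, since adjustment would hide any real delay.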